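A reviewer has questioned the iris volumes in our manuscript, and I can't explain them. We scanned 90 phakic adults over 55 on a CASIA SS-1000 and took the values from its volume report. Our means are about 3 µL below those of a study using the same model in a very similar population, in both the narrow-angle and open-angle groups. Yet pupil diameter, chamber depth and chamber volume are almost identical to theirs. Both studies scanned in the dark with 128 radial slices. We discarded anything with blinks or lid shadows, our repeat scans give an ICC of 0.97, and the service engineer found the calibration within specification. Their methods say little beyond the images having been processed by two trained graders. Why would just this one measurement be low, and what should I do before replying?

Most likely, their graders corrected the iris outlines, while your report used automatic ones. Even on clear scans, the SS-1000 tends to clip the pigment-shadowed root and the pupil margin, and sometimes the posterior surface. That can cost 3 µL in narrow and open angles alike while barely affecting the chamber. A high ICC and good calibration can't exclude that consistent bias.

Before replying, I'd do the following:

- Inspect ten eyes for clipped outlines and misplaced scleral spurs.
- Have two masked graders correct about 20 eyes across both groups, tracing to the ciliary body junction, pupil margin and back of the pigment epithelium. Compare with the automatic values using Bland-Altman analysis.
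- Ask the authors about editing, root definition and software version.

If correction closes the gap, regrade all 90. Failing that, apply your subset's mean correction and label the values as estimates, since the bias varies between eyes. If the gap remains, differing definitions are the next suspect, followed by iris colour. Give the reviewer the measured bias and say whether your group comparison changes.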